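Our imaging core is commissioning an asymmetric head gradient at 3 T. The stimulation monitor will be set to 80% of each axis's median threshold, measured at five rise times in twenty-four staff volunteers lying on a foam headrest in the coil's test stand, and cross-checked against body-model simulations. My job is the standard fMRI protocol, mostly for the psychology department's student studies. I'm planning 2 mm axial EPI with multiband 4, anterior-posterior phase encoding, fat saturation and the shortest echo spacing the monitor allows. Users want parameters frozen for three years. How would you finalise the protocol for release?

Your basic sequence choices are reasonable. Multiband 4 at 2 mm is modest for a suitable receive array, fat saturation adds little heating at this repetition rate, and anterior-posterior encoding gives familiar, correctable distortion. The asymmetric design produces extra concomitant fields, but these are predictable and should be compensated during commissioning. I would not redesign the protocol around any of those.

The weaker point is letting the monitor choose your echo spacing. Eighty per cent of a median threshold is not a level that nobody feels. If individual thresholds vary by about 20%, roughly one person in six could notice stimulation at the limit, and EPI would hold them there for minutes. Twitching could then cause motion and withdrawals even though the scan is within its operating limits.

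The foam headrest also does more than support the volunteers, because it sets where their heads and shoulders lie in the gradient field. Your students will lie in a receive array, possibly at a different height and depth. In a head gradient, a few centimetres can appreciably change the electric field around the face and neck. I cannot tell the size or direction of that shift, and simulations using the test-stand position would agree with the measurements while missing it. Five rise times should characterise the timing dependence well, but cannot reveal a positioning error. Any later tightening of the monitor could then make your frozen protocol impossible to run.

Before freezing, I would run the full-length sequence on about twenty consenting, student-aged volunteers in the installed scanner, with the actual array, padding and slice tilts, stepping towards the limit and recording sensations. Then release a fixed numerical echo spacing, outside the coil's forbidden acoustic bands, that gives about 10% less predicted stimulation than the fastest setting they all found comfortable.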